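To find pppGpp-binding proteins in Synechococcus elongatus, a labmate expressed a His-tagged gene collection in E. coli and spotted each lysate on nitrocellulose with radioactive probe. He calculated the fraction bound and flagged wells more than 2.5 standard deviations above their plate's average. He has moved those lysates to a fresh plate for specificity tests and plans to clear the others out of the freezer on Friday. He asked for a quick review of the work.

He should keep those plates and run all of them again with 100 µM unlabeled GTP. Competition can discover binders as well as classify them, but only in wells that receive it.

His cutoff depends partly on GTP-binding proteins, which pick up pppGpp and can inflate the plate's mean and standard deviation. Occupying their sites with GTP should let a modest, selective signal stand out.

A small control run comes first. GTP should reduce binding in vector-only and GTPase lysates while leaving an established selective binder well separated. Otherwise, the concentration needs titrating.

He should then compute fresh scores for each GTP plate as (fraction bound − plate mean)/plate standard deviation, leaving out added controls. Every well above 2.5 joins his existing list. Original hits that disappear stay on it, since genuine targets can bind GTP too. Newcomers need a look at their raw fractions, followed by purified-protein binding curves with competitors.

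How many proteins this typically rescues is unknown, and the background explanation has not been tested separately. His confirmed newcomers will show the benefit for this library.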